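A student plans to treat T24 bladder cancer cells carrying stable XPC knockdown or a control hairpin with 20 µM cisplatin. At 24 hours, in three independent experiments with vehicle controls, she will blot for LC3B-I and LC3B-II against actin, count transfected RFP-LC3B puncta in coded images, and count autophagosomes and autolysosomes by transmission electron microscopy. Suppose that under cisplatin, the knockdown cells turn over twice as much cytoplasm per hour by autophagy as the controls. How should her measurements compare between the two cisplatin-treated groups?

The comparison cannot be predicted from the doubled turnover. The knockdown cells could show more, the same or even less LC3B-II, puncta and autophagic vacuoles than the controls, because all three methods measure how much is present at one moment, whereas turnover is a rate.

Near steady state, the number of autophagosomes equals their rate of formation multiplied by their lifetime. If the knockdown cells form them twice as fast and each lasts just as long, she will count about twice as many. If they also clear them twice as fast, she will see no difference. If clearance accelerates still more, she will see fewer. Larger autophagosomes could also carry more cytoplasm without any rise in number.

This ambiguity would be minor if little degradation occurred before she sampled. However, autophagosomes last roughly tens of minutes, so by 24 hours the pool has been replaced many times. Nothing in the design establishes that their lifetime is equal in the two lines.

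Agreement between her methods would not resolve this. LC3B-II is both made and removed during autophagy, and its ratio to LC3B-I or actin inherits that problem. RFP persists in acidic lysosomes, so red puncta may well increase, but they mix autophagosomes with autolysosomes and also accumulate when digestion slows. Electron microscopy distinguishes those structures but cannot show how quickly cargo passes through them. Coding and replication make the counts reliable without turning them into rates.

She should treat both lines, under cisplatin and vehicle, with and without a saturating dose of bafilomycin A1 for the last two to four hours. The extra LC3B-II that accumulates during the block estimates flux, and should be roughly twice as large in the cisplatin-treated knockdown cells if cargo per autophagosome is similar. Measuring lysosome-dependent breakdown of long-lived proteins would test cytoplasmic turnover more directly.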